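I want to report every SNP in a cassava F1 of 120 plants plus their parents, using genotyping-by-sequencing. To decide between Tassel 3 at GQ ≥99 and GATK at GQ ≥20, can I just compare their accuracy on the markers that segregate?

No. At those cutoffs Tassel can give about 30 times more spurious SNPs, at evidently monomorphic sites your comparison skips.

Drop fixed non-reference sites, then count errors by heterozygote fraction:

- Under 0.2, count minor-allele carriers.
- At 0.2–0.8 with minor allele frequency ≤0.37, count minor-allele homozygotes.
- At 0.2–0.8 with higher frequency, count homozygous parents.
- Over 0.8, count homozygous progeny.

Adjust GQ cutoffs until the middle two classes hold equally many calls for each caller. Though untested against independent genotypes, this reveals the excess. Decide using all four classes.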